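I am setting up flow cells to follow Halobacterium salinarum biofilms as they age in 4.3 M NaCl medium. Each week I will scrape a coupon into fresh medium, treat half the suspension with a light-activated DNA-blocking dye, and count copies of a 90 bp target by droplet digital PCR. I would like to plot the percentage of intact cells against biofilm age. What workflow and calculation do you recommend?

What stands out is that your dye meets S-layer-coated cells in nearly saturated salt, and then has only 90 bp to block. Salt reduces the activity of propidium monoazide (PMA), and the coat appears to keep it out of dead cells. Droplets will count the missed templates as faithfully as qPCR would, making old biofilms look too healthy.

You need both EDTA spheroplasting and a target of about 580 bp. Together they should lower dead-cell signal over a thousandfold, equivalent to more than 10 qPCR cycles. Expect only about sixtyfold without EDTA, or eightfold with a short target.

1. Spin down the scrapings and disperse them gently in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. The sugar lets cells tolerate this much desalting, but do not reduce the salt further.
2. Add EDTA to 20 mM, since biofilms need more than the usual 5 mM. Inspect a live control after 10 minutes and raise the dose if it still contains rods. Intact spheres continue to exclude PMA.
3. Separate into equal portions and give one 100 µM PMA. Hold both in the dark for 10 minutes, agitating now and then.
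4. Place both in a 24-well plate on ice in a foil-lined box. Shake gently for 40 minutes, 0.5 cm from 470 nm LEDs.
5. Release DNA by vortexing 5 µl in 45 µl water for one minute, then dilute into your instrument's counting range.
6. Calculate R as copies with PMA divided by copies without. Plot 100 × R(sample)/R(live control).

Require R near 1 for live cells and no more than 0.001 after 10 minutes at 70°C, adjusting illumination as necessary. These conditions derive from qPCR on a single strain, so confirm that the long product gives clearly separated droplets, and calibrate with mixtures from 0 to 100% killed, including 99 and 99.9%. Aged cells might be harmed by spheroplasting, while dead cells with sealed membranes will count as intact. Check both possibilities by staining and plating untreated scrapings.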